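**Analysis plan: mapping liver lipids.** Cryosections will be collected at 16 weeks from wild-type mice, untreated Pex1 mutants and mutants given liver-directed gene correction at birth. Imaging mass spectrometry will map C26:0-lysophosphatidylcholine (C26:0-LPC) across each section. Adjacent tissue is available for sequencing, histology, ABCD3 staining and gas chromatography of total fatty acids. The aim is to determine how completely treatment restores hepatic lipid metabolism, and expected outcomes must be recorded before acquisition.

We predict roughly equal C26:0-LPC signals in treated and untreated sections, alongside nearly normal total C26:0. Imaging selects one minor pool with its own supply and turnover, whereas chromatography after hydrolysis sums all pools. The images alone could therefore make successful correction look ineffective.

Efficacy will rest on total hepatic C26:0, expressed as (untreated − treated)/(untreated − wild type) with a confidence interval. If this, editing, ABCD3 and histology indicate recovery, persistent LPC will not count as failure. Because supporting evidence is narrow, we will verify the LPC prediction in extracts of adjacent tissue.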